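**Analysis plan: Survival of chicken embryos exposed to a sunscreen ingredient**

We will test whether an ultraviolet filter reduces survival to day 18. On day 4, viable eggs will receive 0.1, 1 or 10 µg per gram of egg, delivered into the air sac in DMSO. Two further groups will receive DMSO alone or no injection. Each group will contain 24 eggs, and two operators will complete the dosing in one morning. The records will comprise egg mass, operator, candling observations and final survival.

**Main condition for a valid comparison.** No injected egg will wait upright. Dosing a full tray before sealing would leave embryos floating beneath the solvent for differing periods, and even several minutes is said to increase mortality. Those deaths could inflate control losses or be attributed to the filter. The warning derives from laboratory experience, and neither its size nor its mechanism is established.

**Procedure.**

1. Eggs will be incubated horizontally at 37.5°C and 60% humidity. After candling and marking the air sacs, we will randomise them, with each operator handling all groups in interleaved order.
2. Labels, molten paraffin, a horizontal rack and solutions will be prepared in advance. Concentration equals dose multiplied by egg mass and divided by volume, so 10 µg/g for a 60 g egg in 20 µl requires 30 µg/µl.
3. The operator will disinfect one blunt end, drill it and place 20 µl on the unbroken inner membrane.
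4. That egg will be sealed and laid flat at once. Its seconds upright will then be logged, and only afterwards will the next egg be started.
5. Eggs will remain horizontal in randomly assigned incubator positions, with turning every six hours.

**Technique check.** A preliminary run will compare DMSO with no injection. If vehicle mortality greatly exceeds about a tenth, we will investigate upright time and membrane injury, followed by injection volume, before proceeding.

**Analysis.** We will first tabulate upright times by group and operator to verify that they were short and similar. Logistic regression will then compare each dose with vehicle, adjusting for operator. All dosed eggs will be included, and a sensitivity analysis will omit those with a logged handling delay.

**Exposure.** The filter will be measured in tissue from a few embryos at every dose. Unchanged survival will count as evidence of tolerance only where uptake is demonstrated.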